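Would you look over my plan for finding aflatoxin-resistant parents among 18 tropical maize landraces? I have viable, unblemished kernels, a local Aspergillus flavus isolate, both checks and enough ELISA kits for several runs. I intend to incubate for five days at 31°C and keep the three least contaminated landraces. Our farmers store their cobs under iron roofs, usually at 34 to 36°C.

Ranking at 31°C alone is customary, but it can overstate resistance. A temperature that suits the fungus need not be the hardest on the kernel. Under those roofs, a landrace's defences could fail and leave it as contaminated as your susceptible check. We know little about how many landraces behave this way, so test yours.

Split each seed lot between concurrent 31°C and 35°C incubations, with other conditions equal and three replicates in each of two runs. Keep the landraces whose highest mean toxin is lowest. Should all fail hot, widen your search.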